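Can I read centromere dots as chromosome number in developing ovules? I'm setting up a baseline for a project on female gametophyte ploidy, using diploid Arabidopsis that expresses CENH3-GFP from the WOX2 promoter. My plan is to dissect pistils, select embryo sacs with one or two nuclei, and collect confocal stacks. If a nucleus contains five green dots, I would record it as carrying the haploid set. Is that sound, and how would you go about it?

Yes, that reading is sound.

The material in which a green dot misleads people is on the male side. Meiocytes, tetrad spores and young microspores typically have one bright dot from the plant's own fluorescence, which goes away at the mid-uninucleate stage. Late uninucleate microspores give usable, somewhat low counts with your reporter. Findings on this are not uniform across labs, so someone scoring anthers should first compare nontransgenic and diploid reporter plants under the same settings.

You are scoring ovules, where that dot isn't seen. You have also picked one- and two-nucleate embryo sacs, whose nuclei consistently show five centromeric dots with this reporter in a diploid. Autofluorescence from the surrounding tissue makes older sacs hard to count, but your selection already leaves those out.

Here is how I would do it:

1. Take pistils from young buds on several plants, and open them with fine needles to expose the ovules.
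2. Mount the ovules fresh in water or buffer, using little enough pressure that the sacs stay intact.
3. Locate each embryo sac in transmitted light, and focus through it to confirm that it has one or two nuclei.
4. Excite GFP at 488 nm, and set the gain so that the dots are clear without saturating.
5. Collect a finely spaced z-stack that begins above each nucleus and ends below it, since centromeres lie at different depths.
6. Count by stepping through the slices, because a projection can merge dots. A dot that spans adjacent slices counts once.
7. Score each nucleus separately. A two-nucleate sac with five dots in each nucleus is haploid, even though it holds ten in all.
8. Note the plant, stage and count for every nucleus.

Record your five-dot nuclei as haploid, and use that distribution as your baseline.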